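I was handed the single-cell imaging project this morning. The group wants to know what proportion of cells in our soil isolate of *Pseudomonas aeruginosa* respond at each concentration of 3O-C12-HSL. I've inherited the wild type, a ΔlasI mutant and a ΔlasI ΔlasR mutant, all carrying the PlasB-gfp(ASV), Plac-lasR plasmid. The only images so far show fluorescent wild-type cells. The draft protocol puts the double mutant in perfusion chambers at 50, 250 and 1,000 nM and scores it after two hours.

I should use the ΔlasI mutant, keeping chromosomal lasR, until I have proof that the plasmid complements. Plac-lasR can be effectively silent in this species, and the wild type's own receptor would hide that. Findings elsewhere are inconsistent, so my first job is a six-hour comparison of both mutants with solvent and 1 µM signal.

Scoring at two hours could label slow, low-dose responders as OFF. I'll follow uninduced exponential cells for six hours at minimum and let both ends of the dose range set the endpoint. I can't count on the tag for a quick reset either, as the half-life could be about six hours. To find ours, I'll move induced cells into nutrient-free, signal-free buffer, fit F(t) = A·exp(−kt) + background, and calculate ln(2)/k.

The three proposed doses might all saturate, or none might. I'll scout logarithmically from 1 nM through at least 10 µM, make sure the top is flat, and concentrate later doses near the midpoint. I also need intensity, which saturates after fraction ON, and division times, which affect GFP dilution.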